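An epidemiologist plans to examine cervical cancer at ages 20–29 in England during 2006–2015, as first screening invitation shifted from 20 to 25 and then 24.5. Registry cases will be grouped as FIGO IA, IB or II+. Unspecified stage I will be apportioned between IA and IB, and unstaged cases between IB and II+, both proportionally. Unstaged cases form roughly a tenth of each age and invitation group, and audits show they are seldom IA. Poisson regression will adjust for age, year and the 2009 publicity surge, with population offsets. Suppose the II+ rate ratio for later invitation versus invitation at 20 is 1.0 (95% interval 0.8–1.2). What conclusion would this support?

If a rate ratio of 1.0 were wrong, the likeliest hidden step might seem to be the allocation of unstaged cancers, since model checks cannot reveal their true stages. The audits justify excluding IA, however, and the similar unstaged fraction across groups means that a shared allocation error would largely cancel in the ratio.

A rough illustration shows what would be needed. Among 100 cancers, suppose 45 are IA, 30 are IB, 15 are II+ and 10 are unstaged. Proportional allocation adds about three to II+, making 18. Concealing a 20% increase would require about seven of the ten unstaged cancers to be II+ in the later invitation group, while only three were in the comparison group. Unstaged cases may well be more advanced than assumed, but nothing suggests such a large difference between groups. Dividing unspecified stage I between IA and IB affects II+ only slightly, through the allocation weights.

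A second possibility is that invitation policy follows birth cohort, so a fall in underlying risk could conceal harm despite adjustment for age and year. HPV vaccination is the obvious candidate. Yet only women born from about September 1990 were offered it, and those old enough to enter this study were in the older catch-up groups, with incomplete uptake and often prior exposure. They contribute mainly at the youngest ages, when II+ cancer is rare, so substantial masking is unlikely. Excluding those cohorts would provide a simple check.

The result would support the conclusion that later first invitation was not associated with a detectable change in stage II+ cervical cancer incidence at ages 20–29. The interval is compatible with about a 20% decrease or increase, so it argues against a large rise without excluding a modest one. It does not settle effects on IA or IB disease, or on cancers diagnosed from age 30.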